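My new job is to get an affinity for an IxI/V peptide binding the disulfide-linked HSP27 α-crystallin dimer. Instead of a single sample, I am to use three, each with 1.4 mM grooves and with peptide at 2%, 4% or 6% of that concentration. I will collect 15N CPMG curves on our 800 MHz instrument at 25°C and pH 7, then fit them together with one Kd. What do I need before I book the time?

Three samples should improve precision, but if my script ties bound R2 to free R2, all three inherit that assumption. For this complex it puts Kd about an order of magnitude too high, even though the curves fit and the shift differences are right. The peptide probably moves between bound poses, speeding relaxation so that the fit undercounts bound protein.

So I need an outside check, which means enough peptide for an HSQC titration to roughly 95% occupancy. I'll watch whether the groove peaks stay faint at the end, and whether lineshape fitting needs a large bound R2 even with free-bound exchange included.

If faint peaks accompany conflicting Kd values, I'll remeasure my stocks first, because a peptide shortage would end up disguised as bound-state relaxation. Then I'll fix each sample's bound fraction at approximately [total peptide]/([total grooves] + titration Kd) and let bound R2 vary. That costs me an independent CPMG affinity, so the number I hand over would be the titration's. I'm booking the titration first.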